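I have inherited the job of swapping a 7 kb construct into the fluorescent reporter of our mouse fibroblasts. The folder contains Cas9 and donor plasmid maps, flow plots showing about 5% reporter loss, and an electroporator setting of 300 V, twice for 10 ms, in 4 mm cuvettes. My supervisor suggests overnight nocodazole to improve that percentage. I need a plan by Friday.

My first question is which cells that setting was tuned on. They were untreated, and arrested fibroblasts are far more fragile under a pulse. If I simply combine the two instructions, I could lose most of the culture.

For pretreatment, then, I would add 0.7 µg/ml at 6 pm and harvest at 9 am, making 15 hours. I would try 225, 250 and 300 V, expecting 250 V to work best. Dividing next-day live counts by those of equally seeded, arrested, unpulsed cells gives survival, and I would pick whichever setting leaves the most live transfected cells.

Is the arrest even worthwhile? It adds little knock-in, whereas drug in the cuvette might give around four times as much. I will prioritize that: untreated cells, 7 µl of 2.5 mg/ml stock in 250 µl total, normal pulses, drug-free plating, and fresh medium after 15–18 hours.

The support is a single reporter system, and not every lab sees the same, so I need a matched DMSO cuvette. Around day ten I will score fluorescence and sequence both junctions, since deletions also turn cells dark.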